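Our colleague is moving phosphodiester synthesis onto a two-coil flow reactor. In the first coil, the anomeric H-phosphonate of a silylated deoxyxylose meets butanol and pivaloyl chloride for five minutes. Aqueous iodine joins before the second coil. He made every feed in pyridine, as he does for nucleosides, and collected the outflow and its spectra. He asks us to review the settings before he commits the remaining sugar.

The outflow reflects a competition between reaction at phosphorus and pyridine attacking the anomeric carbon. With reactive sugars, that attack can expel the activated phosphorus group, making an N-glycosyl pyridinium salt a major by-product. Whether brief, cold contact prevents this is unknown.

He should prepare every feed, including the iodine, in 2,6-lutidine, whose methyl groups obstruct that attack. Coupling then needs about a day, so a stirred vessel should replace the first coil. He should oxidise once ³¹P NMR shows completion. Roughly 40% yield is a provisional expectation, to be checked on a small portion.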